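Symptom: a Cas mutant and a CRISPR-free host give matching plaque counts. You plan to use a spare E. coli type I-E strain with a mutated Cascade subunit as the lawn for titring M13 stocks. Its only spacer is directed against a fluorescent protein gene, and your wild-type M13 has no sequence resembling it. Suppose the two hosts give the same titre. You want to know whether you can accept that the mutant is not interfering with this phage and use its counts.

Likely cause: the strain has no guide for this phage, so matching counts are the expected result.

When to be concerned: equal counts are misleading when a variant carries a spacer against the test phage and is declared inactive because it fails to protect. In the E. coli type I-E system, a weakened variant can show no plaque protection and still reduce transformation by a target plasmid about tenfold. That residual activity depends on a guide recognising its protospacer.

Why this case is straightforward: the only spacer here matches a gene that the phage lacks. Even fully functional Cascade would have nothing to recognise in M13. There is therefore no weak targeting to be hidden, either by successive rounds of infection or by rapid replication in the first cell.

Action: plate serial dilutions as usual and choose plates with well-separated plaques. Divide the plaque count by the volume plated in millilitres and by the dilution, expressed as a fraction. Record the result as plaque-forming units per millilitre, and use the spare strain for your titrations.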